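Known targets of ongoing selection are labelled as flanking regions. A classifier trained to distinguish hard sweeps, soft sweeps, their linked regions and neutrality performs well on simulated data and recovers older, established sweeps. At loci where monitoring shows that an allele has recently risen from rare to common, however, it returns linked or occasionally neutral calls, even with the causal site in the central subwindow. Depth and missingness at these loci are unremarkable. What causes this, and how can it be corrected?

The most likely cause is training only on sweeps that have reached fixation. During an ongoing hard sweep, chromosomes without the favoured allele preserve diversity, so the centre resembles the flank of a completed sweep and tends to be called linked rather than soft. Earlier or softer sweeps can look neutral. Simulated tests miss the problem because they share the training assumption.

This may not hold for every classifier or population, so simulate central sweeps sampled at the frequencies seen in your monitoring and pass them through the current classifier. The same linked and neutral calls would confirm it.

Then retrain with sampling frequencies from about 0.2 to 0.99 alongside completed sweeps, using a few thousand replicates per class. Add partial hard and partial soft classes, as partialS/HIC does, or broaden the existing classes, and include matching linked examples. Add haplotype features such as iHS, nSL and H12, or G12 for unphased data. This should recover most partial hard sweeps at little cost to the original classes, but compare both models on held-out simulations. Report recall by frequency, expecting limited power at the low end and for partial soft sweeps, and reserve the monitored loci for validation.

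If simulated partial sweeps are already called correctly, check whether real selection is stronger, or local recombination lower, than in training. Either can spread the signal across the whole window, calling for broader parameter ranges and larger windows.

Without retraining, use iHS or nSL for ongoing sweeps and test the monitored frequency changes directly against drift.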